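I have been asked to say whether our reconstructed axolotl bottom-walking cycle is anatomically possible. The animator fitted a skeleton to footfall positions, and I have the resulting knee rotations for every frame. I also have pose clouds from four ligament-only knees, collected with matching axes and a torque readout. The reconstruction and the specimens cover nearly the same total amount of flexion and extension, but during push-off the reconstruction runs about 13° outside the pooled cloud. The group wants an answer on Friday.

These clouds come from someone moving a tiny, soft joint and stopping before it tears. Their edges reflect that caution, the way the bones were mounted, and which four animals were available. Removing muscle frees the joint, but that does not make these edges a ceiling for living axolotls. Real walking can overshoot such limits by something like 20°, although that figure is poorly established and may not transfer to this knee.

I will tabulate each knee's endpoints with the accompanying rotations, since similar totals can conceal a shifted range. Then I will check sampling density and stopping torque around push-off. For each disputed orientation A, I will take the smallest arccos((trace(AᵀB) − 1)/2) over sampled orientations B. My yardstick will be how far each knee reaches beyond the other three, remembering that all four could be undersampled.

If the distances are comparable and the bones stay properly seated, Friday's answer is that the cycle is not excluded. What I really need is X-ray video of living axolotls through complete strides, so I will request it.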